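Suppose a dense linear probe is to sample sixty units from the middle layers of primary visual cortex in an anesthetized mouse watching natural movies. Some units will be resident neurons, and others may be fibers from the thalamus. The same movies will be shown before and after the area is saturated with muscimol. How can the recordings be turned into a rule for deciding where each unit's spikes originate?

Define r as a unit's rate after muscimol divided by its rate before. A resident neuron generates spikes in the inhibited tissue, so its r is typically near zero. A fiber carries spikes generated in the thalamus, so its r can stay above zero.

Concluding that a fiber's r equals one requires a further assumption, that the injection leaves its activity untouched. With large doses, fibers actually average about 0.2, for reasons that remain unsettled. Labs obtain differing results, so estimate this value locally. A threshold near one would assign real fibers to the cortex.

The useful contrast is therefore between a unit's r and the near-zero r of its neighbors. Individual values can overlap, so we also need independent evidence, which a widespread second waveform peak lasting over 1 ms supplies. Shape and persistence together define a putative axon.

Finally, spikes from the thalamus must cease when their source does. Keep the cortex suppressed, block the dorsal lateral geniculate with tetrodotoxin, and assign thalamic origin to candidates whose r then approaches zero.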